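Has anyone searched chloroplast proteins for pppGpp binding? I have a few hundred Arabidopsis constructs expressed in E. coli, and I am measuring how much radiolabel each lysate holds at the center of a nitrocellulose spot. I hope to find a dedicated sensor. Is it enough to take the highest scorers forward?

You could lose your sensor that way. Bacterial and chloroplast GTP-binding proteins also catch pppGpp and can bury a selective signal. Assay all your constructs both with and without 100 µM cold GTP, which should quiet those proteins. Saving GTP for the winners leaves hidden sensors untested.

Treating each plate and condition separately, pursue anything whose bound fraction exceeds the library wells' mean by over 2.5 standard deviations in either condition. How often this uncovers more is unknown, so verify newcomers as purified proteins.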